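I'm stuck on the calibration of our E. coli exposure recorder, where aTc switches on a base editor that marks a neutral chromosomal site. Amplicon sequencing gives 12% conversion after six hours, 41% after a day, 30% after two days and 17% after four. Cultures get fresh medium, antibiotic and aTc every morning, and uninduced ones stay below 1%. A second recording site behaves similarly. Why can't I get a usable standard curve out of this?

Your recorder is most likely being overtaken by cells that record little or not at all. A permanent, neutral mark should rise and plateau, so a fall from 41% to 17% suggests unmarked cells are outgrowing marked ones. The site may be neutral, but expressing the editor isn't. Cells that inactivate it early stay unedited and grow faster, and daily aTc keeps selecting for them. The antibiotic only maintains the resistance marker. Marked cells may also carry costly off-target edits, which could pull conversion down even with every construct intact. The second site behaving similarly fits either explanation.

To check, isolate about ten day 4 colonies, find those with an unedited site, and reinduce them for six hours beside your original stock. Sequence the whole construct from a few, since promoter mutations and small lesions escape colony PCR. Failure to edit confirms escape, and an intact construct in a nonresponder suggests a host mutation. If they edit normally, the likelier explanation is that low expressers or lightly edited cells outgrow the rest. Growth curves with and without aTc will show how large the burden is.

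Either way, reduce that burden. Start each run from fresh, uninduced stock and titrate aTc across roughly 0, 1, 3, 10, 30 and 100 ng/mL, sampling at 0, 2, 4, 8, 12 and 24 hours in triplicate. Keep inoculum and growth phase consistent, and shield the aTc from light. Fit only the range where conversion rises and growth stays close to the uninduced control. Your 24 hour value may already be depressed, so don't assume it is the true plateau. Also wash out the aTc after a six hour pulse and passage for four days. If the memory is stable, conversion will hold steady once residual editing stops. A fall suggests marked cells carry a lasting growth cost.

If you need to record over several days, weaken the ribosome binding site, add a degradation tag or move the editor to a single chromosomal copy, then recalibrate. Otherwise, use it as a short exposure recorder, because no curve fit can distinguish an early 17% from a late one.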